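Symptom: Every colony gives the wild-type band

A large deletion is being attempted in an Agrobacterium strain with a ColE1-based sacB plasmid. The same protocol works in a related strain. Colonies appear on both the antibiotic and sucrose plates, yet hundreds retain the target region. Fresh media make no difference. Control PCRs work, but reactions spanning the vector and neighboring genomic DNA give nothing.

Likely cause: The first crossover is not occurring. This plasmid cannot replicate in Agrobacterium, and its success in a relative does not guarantee integration here. Larger screens and tighter counterselection both depend on that missing event.

Check: Plate untransformed cells on your antibiotics. Natural resistance, especially to kanamycin, can imitate integration.

Remedy: Move the arms into a replicating pVS1 vector without T-DNA borders. Its backbone should carry sacB, eforRed and its own resistance marker. Between the arms, add spectinomycin resistance and sfGFP within directly repeated FRT sites.

Select transformants, starting at 100 µg/mL spectinomycin. Grow about eight overnight in separate antibiotic-free liquid cultures before plating on M9 with spectinomycin and 10% sucrose. Direct streaking can cure the plasmid poorly. Restreak and wait for color. Red means the backbone remains, whereas green alone suggests replacement. Confirm with primers beyond both arms, remove the cassette with Flp, cure the Flp plasmid and sequence.

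Limits: One FRT scar remains. The design has not been widely tested, so track your own yield before scaling up.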